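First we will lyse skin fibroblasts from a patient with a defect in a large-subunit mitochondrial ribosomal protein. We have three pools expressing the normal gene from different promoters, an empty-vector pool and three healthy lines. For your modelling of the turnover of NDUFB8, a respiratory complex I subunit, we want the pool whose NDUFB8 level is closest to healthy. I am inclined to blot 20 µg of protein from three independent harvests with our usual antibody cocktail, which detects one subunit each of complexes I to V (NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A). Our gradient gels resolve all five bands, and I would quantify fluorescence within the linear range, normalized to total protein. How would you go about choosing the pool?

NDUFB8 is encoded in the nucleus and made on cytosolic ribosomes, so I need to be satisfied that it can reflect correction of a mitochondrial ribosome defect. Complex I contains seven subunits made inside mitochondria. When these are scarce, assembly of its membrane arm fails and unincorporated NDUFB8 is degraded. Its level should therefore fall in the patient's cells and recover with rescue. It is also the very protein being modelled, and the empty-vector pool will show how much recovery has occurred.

The cocktail represents each complex by a single subunit, so I should ask whether that is enough. For deciding which complexes are affected, it might not be. MT-CO2 can remain at healthy levels in fibroblasts with a mitochondrial ribosome defect while complex IV activity is low. Nothing in the set-up predicts this; it is an empirical point, and how often it happens is unknown. In this choice, however, no band has to stand for a whole complex. The quantity wanted is NDUFB8 itself, and the gels separate it from its neighbours.

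Reading fluorescence within the linear range keeps that measurement proportional, and total protein provides a reference that rescue should barely alter. Independent harvests reduce noise, while three healthy lines keep one unusual donor from defining normal.

I see no reason to change the design, and I am confident it suits the purpose. Blot the three harvests and pick the pool whose mean normalized NDUFB8 lies closest to that of the healthy lines.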